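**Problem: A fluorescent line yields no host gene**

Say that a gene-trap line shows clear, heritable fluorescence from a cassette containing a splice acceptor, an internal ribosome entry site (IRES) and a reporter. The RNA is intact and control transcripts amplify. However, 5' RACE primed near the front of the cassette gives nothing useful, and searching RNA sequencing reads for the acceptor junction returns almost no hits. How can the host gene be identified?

Writing the line off as too weakly expressed could discard a good trap. Both assays need sequence just after the designed acceptor, so both miss transcripts spliced to a cryptic acceptor nearer the reporter. Such splicing can remove the IRES in a fluorescent animal. Support is limited to one pooled run with one mosquito construct, so test your own line.

1. Repeat RACE, first trying all antisense primers within the reporter's coding sequence. If you have a candidate host, run RT-PCR from its upstream exon into the reporter.
2. Include a reaction without reverse transcriptase.
3. Sequence every product, including unexpectedly short ones, and read upstream until the cassette sequence ends.
4. Map the adjoining sequence and compare it with host splice donors, allowing for exonic insertions. Confirm location and orientation by genomic flanking PCR.

If only the designed junction appears, IRES or linker primers are suitable for this line. If a downstream junction appears, keep primers and searches in the reporter. If both appear, measure each separately to avoid PCR's preference for the shorter product.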